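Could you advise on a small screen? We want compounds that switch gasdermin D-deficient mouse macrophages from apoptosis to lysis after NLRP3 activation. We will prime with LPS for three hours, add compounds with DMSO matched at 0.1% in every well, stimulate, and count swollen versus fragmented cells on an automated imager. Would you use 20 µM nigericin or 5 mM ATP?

Solvent effects are the usual worry, but your matched DMSO covers those. I would look instead at whether the stimulus can move your readout directly. A reagent added to set up a biological state sometimes also acts on the means of observing it, and the two effects get read as one. Enzymologists meet this when aluminum fluoride dims a dye attached to an ion pump, possibly by direct reaction, and falsely suggests a new conformation.

You are observing through cell volume, and nigericin is an ionophore. If your vehicle wells already look lytic, a real switch will have little room to show, and you will lose hits.

In these cells nigericin can produce a swollen, necrotic appearance despite strong apoptotic caspase cleavage, probably through osmotic imbalance. Take 5 mM ATP, with which they should shrink and fragment. Experience elsewhere is mixed, so run a vehicle-only plate with both triggers first. Include NLRP3-inhibited wells, and don't count passing blebs as death.

Two hours before stimulation, add a caspase-3/7 substrate and 0.1 µg/mL propidium iodide. An endpoint won't do, because cells dying by pyroptosis cleave the substrate too. Image every few minutes, and call a hit when swelling comes with simultaneous onset of both signals, using wild-type wells to define simultaneous.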